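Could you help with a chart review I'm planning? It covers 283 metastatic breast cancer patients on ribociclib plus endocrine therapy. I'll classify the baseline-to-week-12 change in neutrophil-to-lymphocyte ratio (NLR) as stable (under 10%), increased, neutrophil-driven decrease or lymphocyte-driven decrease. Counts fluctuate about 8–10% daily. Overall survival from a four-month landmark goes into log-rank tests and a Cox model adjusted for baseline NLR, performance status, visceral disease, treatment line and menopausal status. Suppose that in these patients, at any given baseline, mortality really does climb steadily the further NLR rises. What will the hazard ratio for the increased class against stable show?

Let's draw risk climbing with NLR change, then mark off the stable band. At any given baseline, everyone in the increased class sits further up that slope. Could the ±10% boundary manufacture the difference? That would be a worry if we hunted through cutoffs or the curve were irregular, but with a fixed cutoff and a steady climb, moving it changes the size and precision of the contrast while preserving its direction.

Next we add noise. Four counts, each varying by 8–10%, give roughly 16–20% variation in the NLR change if they fluctuate independently. That exceeds our stable band, so some patients will swap classes. This blurs the contrast, but large rises still land mostly in the increased class, and random swapping should not reverse the ordering.

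Then we ask what else touches the counts. Ribociclib suppresses neutrophils, with partial recovery in the week off, so cycle day and dose holds matter. Steroids raise neutrophils and lower lymphocytes, while EDTA and routine same-day handling should do little. To reverse our result, these influences would have to put substantially healthier patients in the increased class, which runs against the relationship we have assumed. The drug's main practical effect is to push most patients into the decrease classes, leaving our two groups small. If they had 20 deaths each, the 95% interval would run from roughly half to nearly twice the estimate.

So we should expect a hazard ratio above 1 for increased against stable. Its size depends on the steepness of the slope and how far apart the groups sit, and its interval may well include 1 despite a real effect. We can keep the planned analysis, use pre-cycle counts where available, and add continuous change in log NLR as a more powerful test of the trend.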